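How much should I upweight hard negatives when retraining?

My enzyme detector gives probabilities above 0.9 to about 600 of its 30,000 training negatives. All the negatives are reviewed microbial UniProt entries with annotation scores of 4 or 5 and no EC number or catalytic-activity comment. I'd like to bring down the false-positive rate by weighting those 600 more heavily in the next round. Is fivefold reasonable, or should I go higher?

Find out what those proteins are before choosing a weight. Your filter admits enzymes whose activity is described elsewhere in the entry, however high the annotation score. Selecting confident positive calls tends to concentrate them, so upweighting could teach your detector to miss real enzymes. A similarly labeled test set might even reward that.

Hide the scores and fetch current names, families, reactions, EC numbers, GO terms, qualifiers and cautions for all your negatives. Check for inhibitors, pseudoenzymes and noncatalytic subunits first, then sort them:

- Enzymes have an explicit EC, reaction or catalytic GO annotation.
- Likely enzymes have name, family or tentative evidence.
- Nonenzymes have a known noncatalytic role and no sign of catalysis.
- Uncertain proteins have insufficient or contradictory evidence.

Now compare each group's size, mean score and fraction flagged. Enrichment in the first two points to label trouble, which confidence alone cannot reveal. Upweight only flagged, supported nonenzymes, and review the enzyme groups for relabeling or removal, since homology-based annotations can also be wrong. Tune the weight on graded validation data, watching recall and the nonenzyme call rate with and without uncertain proteins.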